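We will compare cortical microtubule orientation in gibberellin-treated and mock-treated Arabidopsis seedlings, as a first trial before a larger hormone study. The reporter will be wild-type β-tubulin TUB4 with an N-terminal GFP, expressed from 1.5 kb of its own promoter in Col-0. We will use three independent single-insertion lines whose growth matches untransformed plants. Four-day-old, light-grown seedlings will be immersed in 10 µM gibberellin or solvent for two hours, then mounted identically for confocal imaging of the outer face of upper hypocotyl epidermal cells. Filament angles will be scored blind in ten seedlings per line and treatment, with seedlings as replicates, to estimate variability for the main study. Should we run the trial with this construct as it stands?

What you'll actually see is GFP-tubulin built into cortical polymer, so let's ask whether those lines could misrepresent the array, or whether a real reorientation could go unseen.

The tag is my first thought, since altered tubulin can skew arrays and twist organs. The sensitive spot is the contact between dimers, where alpha-tubulin helps trigger GTP hydrolysis on its neighbour, and an N-terminal tag on alpha can disturb that. Yours is on wild-type beta, which doesn't supply that activating surface. Normal growth in three independent lines also argues against a serious tag, dosage or insertion effect, and any small baseline bias is present in both treatments.

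Could labelling one isotype show only some of the microtubules? Tubulin isotypes copolymerize, so TUB4 should mark the array generally. The native promoter might give a dimmer signal than a strong constitutive one, and brightness in these cells isn't established by what you've told me. But the outer epidermal face is the easiest surface to image, and inadequate signal would be obvious in the first seedlings. That is something a pilot can settle far more cheaply than recloning.

What if gibberellin changes the promoter's activity? Over two hours, with an existing tubulin pool and new GFP needing time to mature, I'd expect at most a modest change in brightness. You're scoring angles, and making a filament somewhat brighter doesn't rotate it.

Immersion, mounting and light can rotate arrays, though. Your mock seedlings get the same immersion, solvent and mounting, so those shouldn't masquerade as a hormone effect, and blind scoring covers the observer. Could the response be hidden because the arrays are already transverse? Light-grown hypocotyls elongate slowly and have mixed orientations on the outer face, so there should be room for a transverse shift, and two hours is long enough for arrays to reorganize. The inner face may behave differently, but you're comparing the same face throughout.

Finally, filaments within a seedling aren't independent, which you've handled by making seedlings the replicates. Thirty per treatment across three lines should give a usable first estimate of variability.

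I don't see anything here that calls for rebuilding the reporter. Run the trial with the construct as it stands.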